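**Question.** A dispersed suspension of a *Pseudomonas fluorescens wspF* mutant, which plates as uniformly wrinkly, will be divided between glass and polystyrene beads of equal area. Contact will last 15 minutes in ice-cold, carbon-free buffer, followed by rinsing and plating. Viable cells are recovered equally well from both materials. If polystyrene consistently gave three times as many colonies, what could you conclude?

**Model answer.** Unequal release from the two surfaces is the natural objection, but recovery is stated to be equal.

The strain has a metabolically expensive phenotype, and such populations can be invaded by thriftier descendants. After a shaken overnight and 24 hours of growth with beads, 20–40% of colonies may be smooth, probably because suppressors outgrow the matrix producers. A total count then overstates wrinkly attachment.

Outgrowing requires cell division, however. This suspension starts uniformly wrinkly, and a quarter of an hour in cold buffer without food allows no meaningful multiplication.

The counts can therefore be read in the ordinary way. Under these conditions, polystyrene retains about three times as many wrinkly colony-forming units as glass.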